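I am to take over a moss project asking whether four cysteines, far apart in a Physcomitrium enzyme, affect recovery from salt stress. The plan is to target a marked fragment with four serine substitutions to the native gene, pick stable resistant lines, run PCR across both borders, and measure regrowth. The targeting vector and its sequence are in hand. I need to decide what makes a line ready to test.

A resistant line with two correct border bands arises when recombination puts the marker at the intended locus. Neither result depends on my serine codons being there, and the vector sequence describes the DNA before it ever met a cell.

That gap has real consequences in budding yeast. A *CDC24* allele with scattered substitutions, integrated into a heterozygous deletion diploid, can pass marker and PCR checks while the resulting haploids are wild type at one or both of the two sites nearest the 5′ end. The finding concerns one gene and one fragment design, and I can't assume it carries over to moss. I can, however, check my own lines directly.

I'll extract genomic DNA from every final line chosen for the salt assay, amplify the whole targeted allele, sequence it, and align it to the vector. If a cysteine remains, normal regrowth in that line tells me nothing about replacing it. A line goes onto salt as the quadruple mutant once I have seen all four serine codons.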